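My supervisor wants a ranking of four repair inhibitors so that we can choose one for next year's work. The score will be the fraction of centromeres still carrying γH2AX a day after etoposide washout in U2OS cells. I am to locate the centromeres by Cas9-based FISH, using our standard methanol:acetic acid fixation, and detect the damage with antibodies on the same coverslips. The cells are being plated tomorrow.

My ranking depends on keeping weak residual foci. Applying acid first would extract histones and could make every inhibitor look inactive. I will therefore fix in cold methanol, finish the primary and fluorescent secondary incubations, and then refix in methanol:acetic acid for FISH. Bound stain persists without crosslinking. Counts should stay similar, but contrast and measured overlap may drop, so all four compounds get identical processing. Since experience elsewhere is mixed, I will confirm that fully processed, mildly damaged cells give methanol-only counts before I rank anything.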